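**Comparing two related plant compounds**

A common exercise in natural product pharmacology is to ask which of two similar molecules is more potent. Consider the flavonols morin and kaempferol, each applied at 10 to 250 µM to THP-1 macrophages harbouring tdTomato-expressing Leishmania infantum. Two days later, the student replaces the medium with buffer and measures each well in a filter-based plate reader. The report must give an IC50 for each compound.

Flavonol aglycones at tens of micromolar can give macrophage cultures a red background that imitates surviving parasites and resists both washing and blanking. Potency should therefore be compared by microscopy.

On identically treated, fixed, Giemsa-stained slides, score 200–500 macrophages per culture. Burden equals the percentage infected multiplied by mean amastigotes per infected cell. Nonlinear regression of 100 × (1 − treated burden/vehicle burden) on concentration gives each IC50.

Interference-free ranges are poorly documented. Accept fluorescence only at doses that neither lift washed, uninfected macrophages beyond vehicle variation nor make infected wells brighter.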